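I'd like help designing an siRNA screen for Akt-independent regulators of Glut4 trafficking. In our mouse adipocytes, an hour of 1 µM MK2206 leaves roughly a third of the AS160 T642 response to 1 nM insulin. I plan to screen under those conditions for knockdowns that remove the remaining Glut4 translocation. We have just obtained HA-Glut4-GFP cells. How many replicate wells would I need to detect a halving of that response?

A power calculation based on that band could commit you to screening a response that does not exist. Under your conditions, translocation can be abolished while T642 stays substantially phosphorylated. Even discounting your third to a sixth could be wrong.

First measure what remains. Following two hours without serum, apply vehicle or half-log MK2206 doses from 0.01 to 10 µM for 60 minutes, then 1 nM insulin or buffer for 30. Quantify background-subtracted surface HA/GFP in about 50 unpermeabilized cells per condition, in at least three experiments. The surviving fraction is (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).

Identify the lowest dose within a predefined 5–10% of basal, and check that near-endogenous, drug-resistant Akt2-W80A restores the response there. Resistance is only established through 1 µM.

Full block with full rescue leaves nothing for this screen to remove. Other labs' findings are mixed, however, so do run the check. If a reproducible response persists as the dose curve flattens, calculate replicates from its size and variance.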